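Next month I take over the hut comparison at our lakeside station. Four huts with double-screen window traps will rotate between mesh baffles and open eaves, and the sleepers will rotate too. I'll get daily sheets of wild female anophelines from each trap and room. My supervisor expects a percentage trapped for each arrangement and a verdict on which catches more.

I can't base the verdict on that percentage. Baffles can push it up about 20 points, with fewer females in the room and no detectable gain in the trap. Restricted entry is one possible cause, but it's unproven. Findings vary by lab, so I'll check our sheets.

For every species, I'll show trap and room counts beside the percentage and estimate each count's baffled-to-open ratio, allowing for hut, sleeper and date. I'll tell my supervisor that baffles catch more only if the trap ratio's lower confidence limit is above one.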